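A probe counts exposed sites, so anything that covers them makes a plentiful target seem rare.

On blots, the antibody WUE-4 under-reports the lipid carrier ApoE when it carries sialic acids, which possibly mask the recognition site. A treatment that adds these sugars can mimic reduced secretion. Digesting them away allows a fair comparison.

On cells, a sugar chain can shield the receptor-binding site of an HIV envelope protein. Antibodies to that site then stain faintly despite abundant protein, while antibodies directed elsewhere reveal it. In both examples, a weak signal can reflect sugars on the protein rather than a shortage of it.

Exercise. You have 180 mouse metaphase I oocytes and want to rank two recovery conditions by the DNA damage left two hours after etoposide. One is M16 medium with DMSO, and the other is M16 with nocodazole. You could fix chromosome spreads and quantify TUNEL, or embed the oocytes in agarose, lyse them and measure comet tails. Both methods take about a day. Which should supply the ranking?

Solution. The first method probes an assembled structure that the two conditions may leave in different states. Unequal access then gets recorded as unequal amount. DNA ends match the protein sites, the labelling enzyme matches the antibodies, and disordered chromatin probably matches the sugars. TUNEL could award first place to the impaired group. There is no established digest to fix this, so follow the second example and detect the target another way.

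Choose comets, because lysis removes the need for enzyme access. When damaged bivalents recover without microtubules, they become disorganised and can give less TUNEL signal than repairing controls although damage persists. Controls given only nocodazole, or fixed immediately after damage, would not rescue the first method, since neither reproduces that history.

Divide the oocytes among undamaged, freshly damaged and recovered groups in each medium. Rank the conditions by alkaline comet signal remaining, calculated as (recovered − undamaged)/(freshly damaged − undamaged).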